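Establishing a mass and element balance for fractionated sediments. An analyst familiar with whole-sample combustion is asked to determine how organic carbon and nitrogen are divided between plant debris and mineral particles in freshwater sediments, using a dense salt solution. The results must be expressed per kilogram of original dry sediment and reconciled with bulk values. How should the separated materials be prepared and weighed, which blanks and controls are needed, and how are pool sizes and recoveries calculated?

Weigh each fraction dry, analyse it separately, and scale its content by its share of the original dry mass.

1. Split freeze-dried, unmilled sediment for bulk analysis, residual moisture and separation. Disperse 5 to 10 g ultrasonically in low-nitrogen sodium polytungstate, typically at 1.6 to 1.8 g/mL, centrifuge, and repeat until nothing more floats.
2. Rinse the light fraction to below about 50 µS/cm. Drain the heavy fraction and leave it unwashed, since rinsing sodium-saturated material can remove organic matter. This loss is less certain in sediments than in soils, so rinse a parallel separation, retaining the fines and saving the liquids, to check it and obtain a salt-free mass. Dry in preweighed vessels, cool in a desiccator and weigh to 0.1 mg before milling.
3. Combust roughly 2 to 5 mg of light and 20 to 50 mg of heavy material. If carbonate is present, acidify weighed portions of fractions and bulk in silver capsules, and measure nitrogen on untreated portions.
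4. Include capsule blanks, the reagent powder, combusted sand taken through the whole procedure, a certified sediment, and duplicate separations of one sample in ten. A known sand and plant debris mixture tests separation efficiency.
5. Calculate each pool in g/kg as blank-corrected concentration (g/kg) × fraction mass ÷ starting dry mass. For example, 0.20 g at 300 g C/kg from 10 g gives 6.0 g C/kg. Salt cancels when both concentration and mass include it.
6. Divide summed salt-free masses by starting mass, and summed pools by bulk content. Aim for 95 to 102% for mass and 90 to 105% for each element.

Excess mass after rinsing suggests residual salt and excess nitrogen suggests reagent contamination, while low element recovery with good mass recovery suggests dissolution. Report shortfalls rather than normalising them away.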